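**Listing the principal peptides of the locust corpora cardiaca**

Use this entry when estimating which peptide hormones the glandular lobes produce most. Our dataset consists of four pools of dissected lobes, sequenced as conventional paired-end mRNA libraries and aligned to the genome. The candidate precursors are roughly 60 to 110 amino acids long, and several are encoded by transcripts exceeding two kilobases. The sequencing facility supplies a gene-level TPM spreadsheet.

A two-kilobase transcript encoding so small a precursor is mostly untranslated. Heavy coverage of its 3′ untranslated region (UTR) can give a minor hormone a leading TPM.

1. Verify each start and stop codon, because small genes are often misannotated.
2. Divide aligned coding bases by coding length, which excludes UTR signal.
3. Scale these depths to total one million across all coding genes, so pools are comparable, and rank their means.
4. Inspect the leaders' coverage, since reads should span the mature peptide.
5. Seek mass spectrometry confirmation, as this correction remains unbenchmarked.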